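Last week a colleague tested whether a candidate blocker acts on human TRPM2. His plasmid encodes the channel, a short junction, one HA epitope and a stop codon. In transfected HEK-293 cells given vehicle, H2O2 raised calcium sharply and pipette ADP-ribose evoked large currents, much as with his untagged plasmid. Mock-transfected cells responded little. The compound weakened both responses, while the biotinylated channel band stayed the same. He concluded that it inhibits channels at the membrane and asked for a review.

The conclusion is reasonable, and he can keep his plasmid.

Weak TRPM2 responses alongside a normal surface band are a reason to check how the protein ends. Three HA copies on the human channel's C-terminus almost eliminate the peroxide response and greatly reduce ADP-ribose currents without preventing surface delivery. The remedy in that case is to end translation right after the first copy, which brings function largely back.

His reading frame already ends after one epitope, so there are no repeats to remove. His vehicle controls also respond well, and the weakness appears only with the compound. He should finish the analysis as he would for any inhibitor.

1. Confirm that vehicle and compound groups received the same solvent concentration and exposure time, and that they came from the same transfections.
2. Subtract each cell's baseline calcium signal from its peak after H2O2. Use the mock-transfected cells to judge how much of the rise is independent of TRPM2.
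3. Divide peak current at a fixed voltage by cell capacitance to obtain pA/pF. Compare only recordings made with the same pipette ADP-ribose and free calcium, since both affect opening.
4. Quantify the surface bands from unsaturated exposures, and check that a cytosolic protein is absent from the biotinylated fraction.
5. Summarize each independent transfection, and report the difference between compound and vehicle with its uncertainty.
6. Apply a range of compound concentrations to estimate potency, and use washout to test reversibility.

The reduced current with ADP-ribose supplied directly argues against simple peroxide scavenging, and the unchanged band argues against loss of channels from the surface. He can report inhibition of TRPM2 activity, although these measurements do not locate a binding site.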